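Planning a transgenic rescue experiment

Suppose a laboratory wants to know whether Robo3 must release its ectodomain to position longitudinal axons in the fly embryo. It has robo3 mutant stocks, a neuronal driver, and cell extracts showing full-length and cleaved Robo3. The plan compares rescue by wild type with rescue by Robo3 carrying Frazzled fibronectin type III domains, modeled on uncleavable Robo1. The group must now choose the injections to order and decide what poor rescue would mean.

Poor rescue by this chimera would not answer the question. In cultured cells, it is cleaved like normal Robo3, yet it no longer detectably binds RPTP69d or gains surface expression from it. Axons might therefore stray because they display too little receptor. Postpone the injections until a construct has been qualified as follows.

1. Map the Robo3 cut directly. Put distinct tags on either end, examine cells and conditioned medium, and compare deglycosylated products with truncations of known length. Mass spectrometry of the new terminus is an alternative. Check the Robo1 protease's involvement by inhibition and knockdown.
2. Alter the mapped region with a panel of short deletions or equal-length replacements. Preserve the fibronectin domains if you can. Take care beside the membrane, since RPTP69d appears to bind through its own transmembrane or juxtamembrane region.
3. Establish resistance at comparable expression. Divide the cytoplasmically tagged fragment by the sum of that fragment and intact receptor. Both this fraction and the released ectodomain should fall clearly below wild type.
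4. Confirm that Slit and RPTP69d still co-immunoprecipitate. The original chimera is useful here as a control that lacks RPTP69d binding.
5. Confirm regulation by dividing detergent-free ectodomain staining by cytoplasmic GFP fluorescence, with and without added RPTP69d. Require the increase seen with wild type.
6. Inject only constructs that meet all these criteria, alongside wild type, and verify resistance in neural tissue before scoring axons.

Failed rescue by such a construct would support a role for shedding. If none combines resistance with partner binding, report that the two explanations remain unresolved.

Allow time for redesign, because this route has no validated product yet. The warning rests on a single chimera whose behavior in flies is unestablished, and it does not rule out other designs, such as replacing the whole stalk.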